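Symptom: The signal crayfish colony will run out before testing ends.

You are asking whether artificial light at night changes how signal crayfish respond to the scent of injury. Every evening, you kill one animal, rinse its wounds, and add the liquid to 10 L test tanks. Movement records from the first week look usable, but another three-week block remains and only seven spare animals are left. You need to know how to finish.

The shortage comes from assuming that cue must be made daily and used neat. That practice also gives each evening a different stimulus. Northern crayfish rinse remains effective after roughly a month frozen, even when diluted a hundredfold, so one batch may cover your whole block.

Verify this for signal crayfish before committing, especially as reports on freezing conflict. Freeze rinse from one donor, then test it against fresh rinse and water at your planned dilution. Concentrated cue could mask partial decay. If both rinses suppress movement similarly relative to water, make the stock.

1. In one sitting, chill three or more donors of both sexes for ten minutes, then kill them with a midline split. Avoid chemical anesthetics.
2. Cut through the two claw palms and three abdominal joints. Run 10 mL of water over each of the ten exposed faces.
3. Combine and filter the washings, dispense one tube per evening plus extras, and put them at −20°C at once.
4. Before each session, thaw a tube and add nine volumes of water. Three donors provide 150 doses this way. Dispose of unused solution after about 3.5 hours.
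5. Record five minutes before and five minutes after dosing, adding food odor ahead of both periods to encourage walking. Exclude animals with under 30 seconds of baseline movement.
6. Give 20 mL per tank, within about 5 cm of the animal. Exposure equals working concentration times dose volume over tank volume, here 0.002 donors per liter.
7. Calculate (after − before)/before for time moving. Cue scores should fall below water scores.

Run water controls under both lighting conditions throughout, so that weakening stock becomes visible. Analyze the first week as a separate block. Do not refreeze tubes or count on storage beyond a month, since neither has been tested.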